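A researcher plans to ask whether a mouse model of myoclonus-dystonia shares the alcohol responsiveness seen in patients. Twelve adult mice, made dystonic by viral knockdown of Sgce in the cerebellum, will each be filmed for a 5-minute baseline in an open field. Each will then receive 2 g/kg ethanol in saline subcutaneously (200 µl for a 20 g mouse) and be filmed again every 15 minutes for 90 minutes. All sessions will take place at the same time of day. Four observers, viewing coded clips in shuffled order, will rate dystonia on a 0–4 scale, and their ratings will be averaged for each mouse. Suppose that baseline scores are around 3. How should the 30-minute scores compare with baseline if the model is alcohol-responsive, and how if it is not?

The dose is 40 mg of ethanol in 200 µl, a 20% w/v solution. It passes from under the skin into blood and body water, reaching the brain readily while the liver clears it. At 30 minutes, blood levels should be roughly 1.5–2 g/l, so a negative result is unlikely to reflect inadequate exposure.

The next step is from brain to movement. Dystonia is most visible during activity, so a sedated mouse could appear improved. However, 2 g/kg is well below the roughly 3.5–4 g/kg that abolishes righting, and mice generally keep walking, if unsteadily. That unsteadiness would tend to raise scores. The videos will show whether postures improve during walking or merely vanish during rest.

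Handling, injection and familiarity with the arena also accompany the dose. To mimic a convincing response, they would have to remove a point or more from severe dystonia within half an hour. Habituation reduces exploration but does not correct abnormal cerebellar output, and stress more often aggravates dystonia. A drift of a few tenths is plausible, and a saline session would measure it, but a large fall is unlikely. Finally, coded and shuffled clips keep the raters' expectations about timing out of the average.

An alcohol-responsive model should therefore score clearly below baseline at 30 minutes, roughly 1–2 rather than 3, with better posture while the mice are moving. Scores should return towards baseline as ethanol clears, although recovery may be incomplete at 90 minutes. An unresponsive model should remain near 3.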